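Letting mice watch others receive a tone and shock is meant to strengthen their own later fear learning. Yet I read that C57BL/6J observers housed alone from the day before go on to freeze less than grouped ones, for no known reason.

Converting human stem cells into blood vessel progenitors has a similar catch. The same induction can give lower purity after growth in mTeSR1 medium than in E8, also unexplained. In each case, preparation shapes the result of an unchanged test.

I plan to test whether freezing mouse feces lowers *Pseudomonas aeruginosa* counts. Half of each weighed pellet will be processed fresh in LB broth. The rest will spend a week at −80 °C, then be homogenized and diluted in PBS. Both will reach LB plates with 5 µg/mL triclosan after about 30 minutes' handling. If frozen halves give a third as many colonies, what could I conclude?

My plates match, but the halves spend their last half hour differently, and such differences can follow cells into an assay. The diluent is my version of the housing or maintenance medium. If buffer weakens later growth, I would overstate the damage done by freezing.

I couldn't attribute the drop to the freezer. That much time in PBS can by itself leave viable *P. aeruginosa* unable to form colonies on LB-triclosan, by an unexplained amount that varies with strain and apparently with density. I will handle both halves in PBS and plate both on Vogel–Bonner minimal agar without triclosan, first checking with a frozen pure culture that it recovers thawed cells as well as plain LB does. If triclosan plates are required, I will use cool LB throughout for both, after validating its recovery from feces.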